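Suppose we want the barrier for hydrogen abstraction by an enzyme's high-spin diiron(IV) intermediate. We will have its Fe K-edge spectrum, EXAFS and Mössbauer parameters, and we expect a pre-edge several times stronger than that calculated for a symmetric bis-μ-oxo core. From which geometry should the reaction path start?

Work forward from the origin of the signal. The pre-edge is a 1s to 3d transition, which is dipole-forbidden at a centrosymmetric iron. Removing that symmetry lets 4p character mix in and adds intensity. A large area therefore implies at least one strongly noncentrosymmetric iron.

Nothing in that argument requires an open core or a terminal oxo. Indeed, an asymmetric closed core bearing terminal hydroxide computes to roughly four times the symmetric area, as intense as open cores. That factor comes from a single high-spin methane monooxygenase model, otherwise excluded for that enzyme, so calculate your own.

It follows that you need symmetric closed, asymmetric closed and open models in the protein, including the closed hydroxide form. Compute their TD-DFT areas under one calibration, allowing at least 10% error. Separate the survivors by properties with different origins: Fe–Fe distance against EXAFS, allowing about 0.2 Å, and Mössbauer simulations using both calculated isomer shifts, good to about 0.1 mm/s, with the measured quadrupole splitting.

Start the path from the best joint fit. If two topologies tie, calculate both barriers.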